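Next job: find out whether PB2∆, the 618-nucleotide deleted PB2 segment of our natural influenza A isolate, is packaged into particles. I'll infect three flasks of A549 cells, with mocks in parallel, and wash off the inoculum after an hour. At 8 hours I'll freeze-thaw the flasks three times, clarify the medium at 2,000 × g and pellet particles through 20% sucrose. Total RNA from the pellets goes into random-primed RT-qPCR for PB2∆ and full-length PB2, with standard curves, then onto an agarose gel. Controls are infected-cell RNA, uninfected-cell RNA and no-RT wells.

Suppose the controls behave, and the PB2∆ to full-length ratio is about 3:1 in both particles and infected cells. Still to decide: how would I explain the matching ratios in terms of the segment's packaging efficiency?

The matching ratios can only be interpreted if the pellet RNA comes from particles. Freeze-thawing the flasks breaks open the infected cells, which at 8 hours hold abundant viral ribonucleoproteins, while release of progeny is still at an early stage. A 2,000 × g spin removes nuclei and large debris but leaves ribonucleoproteins, polysomes and small membrane fragments. Much of this material can pellet through 20% sucrose alongside virions.

This contamination would have to be a small minority of the pellet's PB2 RNA to be harmless, and here it probably dominates. Random priming adds to the problem because it counts viral mRNA and cRNA as well as genomic RNA. The pellet and the infected-cell sample therefore largely measure the same pool. None of the controls would reveal this, since mocks lack viral RNA, no-RT wells test for DNA, and the gel only confirms size.

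The shared 3:1 ratio is thus most likely carryover of intracellular RNA. It shows neither equal packaging efficiency nor that PB2∆ is packaged at all, although packaging is plausible if its terminal signals are intact. The experiment should instead use medium collected from intact cells without freeze-thawing, at roughly 16 to 24 hours and before substantial cell death. Particles should be enriched by red-cell adsorption and elution or a density gradient, with a host RNA tracking carryover. Nuclease treatment helps, though nucleoprotein can partly protect unpackaged RNA. Genomic-strand-specific RT-qPCR on particles and cells would then allow a meaningful comparison, with matching ratios supporting similar packaging efficiency.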